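Anything you add to a system has effects simply by being delivered and taking up room. Compare it with nothing, and those effects look specific.

Feed acid and base into opposite sides of a shallow well, making and destroying a surfactant, and you see paired vortices. Surface tension, you say. But leave out a surfactant precursor and vortices still form, possibly because the feeds differ in density.

Or overexpress an enzyme in a fly's clock cells, and watch activity shift between day and night. The parent strains, which make no extra protein, seem to confirm a specific role. Yet unrelated proteins can do it too, possibly by burdening the cells.

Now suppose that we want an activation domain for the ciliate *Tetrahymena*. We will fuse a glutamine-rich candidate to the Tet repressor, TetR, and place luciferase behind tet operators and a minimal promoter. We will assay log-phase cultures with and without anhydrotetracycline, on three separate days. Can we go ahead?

Look at what the control takes away: both the candidate and its vehicle, whose effects become inseparable. TetR is our feed stream, or our load of extra protein, and the drug pulls all of it off the DNA. If bound TetR does anything to raise expression, we will overrate the candidate.

Does it? In the malaria parasite *Plasmodium berghei*, TetR alone can drive a reporter, by an unknown mechanism. For our ciliate, we can only suspect it. So first build a TetR-only line, matching locus, copy number, promoters and reporter, and check that protein levels are comparable. Assay it beside the fusion without drug. The domain's activity is the amount by which the fusion reproducibly exceeds that line.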